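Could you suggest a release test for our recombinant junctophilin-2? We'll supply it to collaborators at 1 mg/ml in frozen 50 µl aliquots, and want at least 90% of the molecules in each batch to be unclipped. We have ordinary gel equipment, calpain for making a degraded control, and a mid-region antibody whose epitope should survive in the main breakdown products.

You'll be certifying a ratio of good material to damaged material. Any test that sees the damaged form less well will flatter the batch, because what it misses never enters the total.

Your antibody could be just such a test. Mid-region detection can make short junctophilin-2 fragments look faint beside the intact protein, for reasons still unknown, so a badly clipped batch might pass.

Base release on a Coomassie gel, since keeping the epitope doesn't mean keeping the same blot signal per molecule. Run dilutions of each batch beside the degraded control, with enough loaded to reveal fragments near your limit. Have the recurring bands identified by mass spectrometry, and divide their intensities by their calculated masses for approximate molar amounts, counting pieces from the same molecule only once. Accept a Western as a substitute only if it reproduces the stain's proportions on partly digested samples.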